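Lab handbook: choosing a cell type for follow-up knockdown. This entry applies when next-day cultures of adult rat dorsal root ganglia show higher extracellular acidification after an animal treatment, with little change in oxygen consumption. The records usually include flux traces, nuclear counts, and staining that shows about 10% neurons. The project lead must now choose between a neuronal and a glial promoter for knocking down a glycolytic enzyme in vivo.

1. Locate the signal before ordering vectors. Abundance makes glia the tempting target, yet the far larger neurons can dominate acidification as well as respiration. Evidence is sparse, so test your preparation.

2. Plate fresh cultures from both groups on uncoated plastic, and soon afterward wash sister wells repeatedly. Neurons detach readily while other cells stay, allowing attribution without purification. Include treated animals because their glia may be activated.

3. Assay washed and mixed wells together the next day with identical injections, so that rates are comparable.

4. Count NeuN and DAPI staining, because empty wells also read low and residual neurons exaggerate the glial contribution.

5. Correct for cell loss. Using background-subtracted rates, the non-neuronal share equals (washed rate / mixed rate) × (mixed non-neuronal count / washed non-neuronal count). Calculate it for both readouts, basal and stimulated.

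6. Compare neuronal proportions between groups, because extra neurons alone raise rates per nucleus.

7. Favor the neuronal promoter if proportions match and the share is too small to explain the increase. Otherwise, resolve the source with enriched neurons first.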